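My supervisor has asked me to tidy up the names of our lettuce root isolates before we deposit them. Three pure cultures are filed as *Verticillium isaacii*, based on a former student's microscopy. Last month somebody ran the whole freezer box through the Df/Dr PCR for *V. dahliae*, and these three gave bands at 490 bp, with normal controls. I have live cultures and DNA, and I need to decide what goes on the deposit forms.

The usual move would be to let the PCR overrule the microscope and rename them, but that assumes only *V. dahliae* gives this band. *V. isaacii* itself can amplify, as can *V. longisporum* A1/D1 and the similar-looking *Gibellulopsis nigrescens*. Repeating the PCR would not separate these possibilities. Evidence for the *V. isaacii* reaction is thin, though I could try authenticated DNA in our own assay.

What I really need is a clean ITS1/ITS4 sequence from each culture. I will align those with trusted references covering the ten *Verticillium* species and *G. nigrescens*, trim everything to one length and bootstrap a tree rooted on *Gibellulopsis*. I will follow that placement over the band, the old label or a top database hit. If close relatives remain unresolved, I will add actin or elongation factor 1-alpha.

Should any land with *V. dahliae*, I must still exclude *V. longisporum* A1/D3 by showing that A1f/A1r gives no 310 bp product while the positive control amplifies. The forms can wait until then.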